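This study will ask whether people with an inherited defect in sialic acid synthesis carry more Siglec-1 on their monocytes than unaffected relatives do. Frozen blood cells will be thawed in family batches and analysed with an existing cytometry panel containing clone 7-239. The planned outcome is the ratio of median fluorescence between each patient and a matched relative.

Add a separate 7D2 tube for every participant, and use that clone as the reference for Siglec-1 abundance. Sialic acids hinder 7-239 on mouse lymphoid cells overexpressing the human receptor, where neuraminidase increases its staining considerably more than that of 7D2. If an inherited shortage of sialic acid acts similarly on monocytes, the existing panel could make patients appear to have excess receptor.

Calculate background-corrected patient-to-relative ratios for each clone, and record MAL-II lectin binding as an indicator of sialylation. Interpret small 7D2 differences loosely, since they would overstate abundance if this clone also binds more easily to poorly sialylated cells.

Before committing scarce samples to a rebuilt panel, titrate both antibodies on Siglec-1-positive control monocytes after neuraminidase or buffer treatment. Require a fall in MAL-II binding. Replace 7-239 if its increase far exceeds that of 7D2, and turn to surface biotinylation with immunoblotting if both increase markedly.

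A patient elevation seen only with 7-239 will be recorded as a staining difference and will not count as higher expression.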